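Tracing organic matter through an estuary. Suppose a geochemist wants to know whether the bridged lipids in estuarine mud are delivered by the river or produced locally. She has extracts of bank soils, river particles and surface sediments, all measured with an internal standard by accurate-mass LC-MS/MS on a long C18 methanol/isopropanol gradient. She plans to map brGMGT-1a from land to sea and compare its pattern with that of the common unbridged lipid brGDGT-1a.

Any argument about sources depends on mapping the right peak. On such a gradient, brGMGT-1a should first be sought immediately behind brGDGT-1a, as a pair of peaks lagging by approximately 0.4 and 0.7 minutes. An analyst who borrows the earlier elution of isoprenoid GMGTs may record false absences, or map the isomeric brGDGT-1b and infer the source of the wrong molecule.

The geochemist therefore draws 3 ppm traces at m/z 1022.010 for brGDGT-1a and 1019.994 for the target. She examines the minute after the former's apex, then the whole run, and retains only candidates whose product spectra show suppressed loss of a complete alkyl chain. Because the offsets are known from only one method, and isomer mixtures may vary between soil and mud, she checks each material and runs a characterised extract in both separation modes.

She then totals the protonated, ammoniated and sodiated signals of both confirmed peaks and normalises to the standard. The resulting spatial trends can inform the source question, although true proportions of the two lipids would need response factors.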